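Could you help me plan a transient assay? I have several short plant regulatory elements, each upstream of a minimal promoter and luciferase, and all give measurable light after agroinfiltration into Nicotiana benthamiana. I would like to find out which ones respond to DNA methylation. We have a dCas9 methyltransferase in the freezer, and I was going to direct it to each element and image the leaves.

Build in a demethylase from the start. The leaves may methylate your reporters unaided, hiding any response to further methylation.

Direct dCas9-TET1 to each element's center and ends, one guide per treatment. Normalize to a scrambled guide within the leaf, then divide by the equivalent ratio for catalytically dead TET1. Dimming indicates that methylation helps activity, and brightening indicates repression.

This precaution rests on sparse evidence, so confirm starting levels and editing by bisulfite sequencing. Use your methyltransferase in leaves for elements that remain unmethylated, and in Saccharomyces cerevisiae, which lacks methylation, for saturated ones.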